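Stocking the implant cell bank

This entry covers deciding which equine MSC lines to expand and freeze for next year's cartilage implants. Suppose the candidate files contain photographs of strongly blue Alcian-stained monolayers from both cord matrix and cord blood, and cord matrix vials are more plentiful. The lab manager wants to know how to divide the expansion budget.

The photographs all show monolayers, and they span two tissue sources. Equine cord matrix cells look as blue as cord blood cells in that format but make much less cartilage in 3D, so a budget based on these files risks filling the bank with poor producers.

1. Add stain location to each file, because overall colour hides whether dye is within cells or deposited outside.
2. Before bulk expansion, seed 5 × 2 mm type I/III collagen sponges with 500,000 cells in 20 µl, and rest them for 1 hour at 37 °C so that cells attach.
3. Give 50 ng/ml BMP-2 and 10 ng/ml TGF-β1 in incomplete chondrogenic medium for 28 days at 21% oxygen, since this culture clearly separates the sources. Include sponges without growth factors as the baseline.
4. Read safranin O, type II collagen, and Col2a1, Acan and Sox9 mRNA to identify cartilage. Add type I collagen and alizarin red to expose fibrous or mineralized tissue.
5. Assign the budget to lines that build abundant cartilage matrix, and provisionally book the incubators for cord blood.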